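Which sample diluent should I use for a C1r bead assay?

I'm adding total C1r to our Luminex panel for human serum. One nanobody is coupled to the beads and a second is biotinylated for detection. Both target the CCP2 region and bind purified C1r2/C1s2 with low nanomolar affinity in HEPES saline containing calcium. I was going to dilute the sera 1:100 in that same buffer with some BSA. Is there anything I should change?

Dilute sera 1:100 in calcium-free PBS containing 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, and make your standards in it too. Serum C1r is mostly packed into C1 with C1q and C1s, which probably covers the CCP2 epitopes. Your affinity measurements lacked C1q, so tight binders can still miss serum C1r, even at that dilution. EDTA removes the calcium holding C1 together. The evidence is limited to one nanobody pair in ELISA, so run serum and purified C1r on your beads with and without EDTA. A gain only in serum indicates unmasking.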